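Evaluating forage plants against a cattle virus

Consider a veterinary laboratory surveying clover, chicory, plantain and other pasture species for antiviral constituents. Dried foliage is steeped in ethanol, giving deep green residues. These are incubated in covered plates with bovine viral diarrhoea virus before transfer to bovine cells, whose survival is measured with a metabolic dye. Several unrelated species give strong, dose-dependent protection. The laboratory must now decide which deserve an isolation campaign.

The green colour matters, because this virus has an envelope. Alcoholic extracts of foliage usually include pheophorbide A, a chlorophyll degradation product so potent against such viruses that about 0.1% by mass may explain all the protection. Covering the plates does not rule it out. Neither a high score nor mere detection of the pigment settles an extract's value, so its contribution must be estimated.

1. Measure pheophorbide A in each residue against an authentic standard, using HPLC at 650 nm.
2. Establish its potency with the same virus, bovine cells and light conditions. Perform three independent runs with up to twenty concentrations, most densely spaced on the steep section. Fit fractional protection to P(c) = c^h / (EC50^h + c^h), in which h is the slope.
3. Obtain c by multiplying dose by pigment mass fraction. Observed protection minus P(c) is the excess, on which the decision rests.
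4. Read the excess at the lowest non-toxic, strongly protective dose of a graded response. Dilute further whenever the pigment alone predicts almost complete protection, since other activity would be invisible.
5. Inspect virus-free wells. Toxicity may explain a shortfall from prediction, and increased dye metabolism may explain values above 100%.
6. Accept extracts giving over 80% protection with an excess significantly above zero, considering uncertainty in both terms. Controls supply the noise estimate, for which ten percentage points is a reasonable first guess. If necessary, rank by excess and then by lower effective dose.
7. Repeat the accounting after ethyl acetate and water partitioning, and again after fractionation, as the pigment becomes concentrated in some fractions. Compare fractions showing excess with inactive neighbours by LC-MS, and test the enriched constituents in pure form.

Some forages are rich in tannins, which can produce an excess, as can related pigments or synergy. Passing therefore does not establish a new antiviral. The evidence is also limited, and laboratories disagree. Check its relevance in step 2, since little is gained if the pigment is inactive at the levels present.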